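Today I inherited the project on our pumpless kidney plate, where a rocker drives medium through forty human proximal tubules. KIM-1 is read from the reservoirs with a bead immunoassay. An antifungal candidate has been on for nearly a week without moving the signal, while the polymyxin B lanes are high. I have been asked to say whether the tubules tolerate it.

I must count dead cells in these tubules first. KIM-1 needs active shedding and can stay flat tenfold above a cell-killing concentration, so the polymyxin lanes cannot vouch for this antifungal. Evidence for such misses is thin, but staining will check ours.

I'll apply calcein AM, ethidium homodimer-1 and Hoechst 33342 across doses and controls, count at least three random regions per tubule, and calculate viability as 100 × (nuclei − dead cells) / nuclei. I also need LC–MS/MS of parent and metabolites in dosing medium, reservoirs and lysates. Only preserved viability with confirmed exposure supports "no detectable injury."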